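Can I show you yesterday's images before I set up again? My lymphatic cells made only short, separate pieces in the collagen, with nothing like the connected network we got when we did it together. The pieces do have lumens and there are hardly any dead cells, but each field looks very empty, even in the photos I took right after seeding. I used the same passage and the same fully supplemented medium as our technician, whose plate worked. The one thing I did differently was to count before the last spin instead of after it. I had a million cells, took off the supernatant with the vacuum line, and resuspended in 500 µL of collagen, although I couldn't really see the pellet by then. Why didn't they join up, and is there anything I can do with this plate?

From your description, you most likely lost much of the pellet to the vacuum line, leaving the cells too far apart to join up. The fields were already empty at seeding, and your count came before the step where they could have been lost. Lumens and good survival suggest that the remaining cells are healthy.

The images to look at are those taken right after seeding. Compare cells per field with the technician's at the same magnification and stage, which will show roughly how far below your intended 2 million per mL you were. Focus through the whole gel and check the edges too. If the missing cells are on the bottom, they settled before it set, so get it to 37 °C sooner. If they are in clumps or a few crowded wells, mix more thoroughly.

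This plate is unlikely to make a full network, and cells added on top will mostly form a surface layer. You can feed it for another two or three days to see whether nearby pieces connect, or fix it for staining practice, but leave it out of your network measurements and set up again.

Next time, spin at about 200 to 300 g for five minutes, noting which side of the tube faces outward. Remove the supernatant with a pipette, leaving a little over the pellet, and keep it until you've counted so that you can spin it again if cells are missing. Resuspend in a small, measured volume of medium and count a diluted sample. Then mix a million cells in about 50 µL with 450 µL of cold, neutralized collagen, allowing for that dilution in your recipe. If you're short of cells, make less gel at the same density.

Check the first well under the microscope before plating the rest, with the technician's seeding photo beside you. You'll know within a minute whether the density is right.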